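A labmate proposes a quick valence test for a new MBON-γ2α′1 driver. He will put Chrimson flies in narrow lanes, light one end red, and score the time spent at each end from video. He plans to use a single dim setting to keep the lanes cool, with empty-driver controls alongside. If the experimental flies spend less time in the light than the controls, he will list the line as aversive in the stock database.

The comparison is sound for that setting, but the database label would claim too much. Activating this cell type has opposite effects on light preference in dim and bright light, relative to controls. The reason is unknown, and choosing gentle light does not make the answer general.

He should extend the test to 1, 5, 10, 20 and 50% of maximum, with empty-driver flies at every step. Controls avoid very dim red light and approach brighter light, so each effect must be calculated as experimental minus control at the same intensity.

His videos should also be checked for impaired walking, which sometimes occurs at the top step and invalidates the time scores. A claim that intensity changes the effect needs a genotype-by-intensity interaction. An effect at just one step needs fresh flies, and a wholly null series calls for checking the opsin.

I recommend running the series and entering every result with its measured irradiance, pulse pattern and duration. If he runs only the dim setting, the entry should describe the response at that dose alone.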